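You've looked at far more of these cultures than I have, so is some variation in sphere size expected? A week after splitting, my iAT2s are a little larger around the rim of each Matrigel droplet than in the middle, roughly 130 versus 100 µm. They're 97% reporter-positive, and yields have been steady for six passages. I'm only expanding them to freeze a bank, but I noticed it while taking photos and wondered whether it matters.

Yes, that much variation is expected, and I'd go ahead with the bank. Spheres near the rim have a shorter diffusion path to fresh medium and oxygen, so they often grow a little larger than those in the middle. With 97% reporter positivity and steady yields over six passages, your cultures sound healthy.

There's no need to change the plating or separate the larger spheres. Just pool whole droplets when you harvest, so each vial gets the same mix. The gradient would only deserve attention if the central spheres became dark, collapsed or lost reporter signal. In that case, smaller droplets of around 25 to 50 µL or a lower seeding density would usually fix it.

Freeze at your usual splitting point, commonly days 10 to 14, while the cells are still growing well, and feed them the day before. Use your lab's established freezing method if you have one. Otherwise, a reasonable starting point is gentle dissociation to single cells, with 0.5 to 1 million per vial in a freezing medium containing 10% DMSO. Cool at about 1°C per minute to minus 80°C and transfer to liquid nitrogen the next day. Record the passage, differentiation day and reporter percentage, and take a sample for mycoplasma testing, plus a karyotype if you haven't had one recently.

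Keep some cells growing until you've test-thawed a vial. Plate it at around 400 to 800 cells per µL of Matrigel in CK+DCI, with 10 µM Y-27632 for the first two or three days. The first passage after thawing can be slow, so judge growth and reporter expression after the next split. Your photos will make a handy reference for what recovered cultures should look like.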